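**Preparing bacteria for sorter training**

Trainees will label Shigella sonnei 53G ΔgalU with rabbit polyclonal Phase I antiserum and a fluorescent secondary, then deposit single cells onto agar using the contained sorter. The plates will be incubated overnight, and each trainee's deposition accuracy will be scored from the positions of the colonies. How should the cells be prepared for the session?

1. Keep the cells alive. Overnight treatment with 0.5% formalin is the right preparation for measuring this strain's capsule, because live cells stain poorly, but it would kill the bacteria that must form your colonies.
2. Wash and stain in cold buffer as usual, omitting any post-fix, since that also kills.
3. Gate on scatter, because the live fluorescence will be weak and variable, and a dim cell may still make capsule.
4. Sort the unfixed cells promptly to preserve viability, and put the plates in the incubator.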